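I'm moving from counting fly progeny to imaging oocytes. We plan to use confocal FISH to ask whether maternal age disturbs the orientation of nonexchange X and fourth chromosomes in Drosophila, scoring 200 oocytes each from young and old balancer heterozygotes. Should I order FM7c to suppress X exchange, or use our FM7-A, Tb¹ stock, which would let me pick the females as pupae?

Either way, a stock built for one job becomes your definition of normal for another. Heavily manipulated strains often carry more changes than their labels mention, and if one touches the process being measured, it gets built into the baseline. Yeast researchers meet this with free heme: their standard strain has a broken transcription factor that elevates it, so healthy strains seem abnormally low.

Your baseline requires the X and fourth to be separate chromosomes with their usual partners. If the balancer links them, odd configurations could be scored as spontaneous errors, and an age effect might be exaggerated or obscured. I can't predict which for your images.

Order FM7c. FM7-A is an X;4 translocation: Bar and Tubby mark the large piece, while the essential X tip and rDNA are fused to an unmarked fourth. Its males depend on that fourth, so you can't simply replace both copies, and ordinary X or fourth segregation can't be assumed.

Keep the new flies separate from anything descended from FM7-A, since the small piece can outlast an outcross. To verify the replacement, cross balancer females to males homozygous for a recessive fourth-chromosome marker, and backcross the balancer daughters. About half the balancer sons should show the marker, whereas the translocation gives essentially none.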